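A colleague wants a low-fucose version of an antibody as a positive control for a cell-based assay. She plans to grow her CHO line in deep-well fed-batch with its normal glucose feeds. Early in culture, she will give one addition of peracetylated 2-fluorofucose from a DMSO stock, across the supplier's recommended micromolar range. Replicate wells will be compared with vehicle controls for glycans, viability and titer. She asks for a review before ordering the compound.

A single addition over full glucose deserves a second look when the additive is galactose or ordinary L-fucose. In fed-batch CHO cultures, those sugars can seem almost inactive as boluses, yet shift glycans when they replace a large share of the glucose feed. The cause is unknown and results vary between labs, so their users should compare both regimens in their own cells.

Her compound, despite its name, is an inhibitor used at micromolar concentrations. Cells convert it into a nucleotide sugar analog that suppresses fucosylation, and it works in ordinary glucose-rich medium. It is not a feed sugar. Substituting it for much of the glucose would remove nutrient and take the inhibitor far beyond its working range. Her dosing plan is appropriate, and she can proceed as follows.

1. Prepare and store the stock as the supplier directs.
2. Seed replicate wells from one culture, so that all conditions start alike.
3. Add the planned concentrations early, before much antibody accumulates. Antibody that has already been secreted will keep its fucose.
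4. Match the DMSO concentration across all wells, including controls, so that a solvent effect cannot be mistaken for inhibition.
5. Feed glucose as usual, and follow growth and viability through the run.
6. Harvest all conditions together, measure titer, and purify the antibody for glycan analysis.
7. Subtract high-mannose glycans from total afucosylated glycans, then compare with the vehicle controls. High-mannose forms generally lack core fucose anyway, so counting them would blur the effect of interest.
8. Confirm the glycan profile at the scale used to make the assay material.

She can read the outcome as an ordinary concentration response, with no glucose replacement arm. The plan is approved as written, and she should use the lowest concentration that gives enough afucosylation with acceptable viability and yield.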